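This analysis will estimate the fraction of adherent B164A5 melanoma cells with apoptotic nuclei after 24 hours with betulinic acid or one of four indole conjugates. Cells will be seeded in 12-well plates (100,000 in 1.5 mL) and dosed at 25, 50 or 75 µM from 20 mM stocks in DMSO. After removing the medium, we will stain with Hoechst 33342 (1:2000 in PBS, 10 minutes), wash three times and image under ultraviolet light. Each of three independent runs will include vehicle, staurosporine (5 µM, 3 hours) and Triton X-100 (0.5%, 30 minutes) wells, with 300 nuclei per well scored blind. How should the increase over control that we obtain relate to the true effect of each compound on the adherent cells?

Hoechst scoring works best on flat, unpigmented cells whose nuclei are easy to see and which stay put during staining, so it is worth checking how well yours fit. B164A5 cells make melanin, which absorbs both ultraviolet excitation and blue emission. However, the pigment is cytoplasmic, little of it lies over the nucleus in a spread cell, and you are scoring chromatin shape. It would have to hide whole nuclei or their fragments to change the count, which is unlikely in an ordinary monolayer. Your staurosporine wells provide a check that condensed nuclei remain visible.

The solvent could also injure cells, but your doses give only 0.125, 0.25 and 0.375% DMSO. Appreciable killing over 24 hours generally takes around 1% or more. Any small contribution will also appear in the vehicle wells and be subtracted, provided they match the DMSO concentration, most simply by bringing every well to 0.375%.

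Attachment matters more. Cells late in apoptosis round up and float, so they leave with the medium. That could greatly understate total killing, but you have defined your outcome as the fraction among adherent cells, which excludes them. The remaining concern is loosely attached apoptotic cells lost in the three washes. Chromatin condensation commonly appears while cells are still anchored, so with gentle washing I would expect this to trim the increase modestly without erasing it.

Your increase over vehicle should therefore be a reasonable estimate of each compound's effect on apoptotic nuclear morphology in the adherent cells, with any error probably slightly on the low side. The plan can go ahead as it stands. Report the result as the apoptotic fraction of cells still attached at 24 hours, since a dose that strips much of the monolayer could kill more cells overall than this figure suggests.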